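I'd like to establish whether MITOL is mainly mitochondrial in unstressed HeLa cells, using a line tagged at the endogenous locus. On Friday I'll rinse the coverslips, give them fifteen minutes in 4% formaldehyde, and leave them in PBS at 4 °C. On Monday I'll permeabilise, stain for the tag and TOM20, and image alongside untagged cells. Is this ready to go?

Most people would ask about mislocalisation from overexpression, but your endogenous tag answers that. What caught my eye was the weekend's delay, since samples that remain active can alter in storage. The protein partners SpyCatcher and SpyTag can keep bonding even after boiling in detergent, possibly because one refolds.

MITOL has its own version of this. In homogenates, a substantial share of overexpressed, tagged protein can leave the membrane and look cytosolic, probably through extraction by p97. Hence fractionation is done with stepwise spins and the inhibitor NMS-873, whose separate benefit remains unproven.

That release needs broken cells in which the protein is still free to move. Your formaldehyde cross-links proteins in place while the cells are whole, before either the wait or the permeabilisation, so you never make an active homogenate. Fix on Friday and stain on Monday, just as you propose.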